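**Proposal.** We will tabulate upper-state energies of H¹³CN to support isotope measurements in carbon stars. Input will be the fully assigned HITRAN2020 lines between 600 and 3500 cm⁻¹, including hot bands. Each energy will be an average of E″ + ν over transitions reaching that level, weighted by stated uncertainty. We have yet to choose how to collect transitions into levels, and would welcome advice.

**Review.** The collecting step will rest on catalogue assignments unless you establish them independently. An average is meaningful only if its members describe the same thing, and accurate entries under a mistaken name defeat that however carefully they are weighted.

Here a wrong branch letter would bring in a neighbouring rotational level, roughly 3J cm⁻¹ higher or lower, and you could publish an energy belonging to neither. In the same release, the main HCN isotopologue has wrong P/Q/R labels on a large fraction of otherwise intact lines. The cause is unknown, so for H¹³CN this is only a suspicion.

Please measure the rate first. Locate the parent list from the reference codes, and match on exact lower state, wavenumber and intensity, ignoring upper labels. Start with 0.005 cm⁻¹ and a factor of two, and vary both to confirm that pairs stay unique. Put intensities on the same temperature and abundance basis, since HITRAN's include the small natural abundance of this species. Count agreeing, differently labelled and unmatched lines. If mislabelling is negligible, group directly. Otherwise, settle each conflict against trusted energy levels, and correct branch and parity before averaging.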